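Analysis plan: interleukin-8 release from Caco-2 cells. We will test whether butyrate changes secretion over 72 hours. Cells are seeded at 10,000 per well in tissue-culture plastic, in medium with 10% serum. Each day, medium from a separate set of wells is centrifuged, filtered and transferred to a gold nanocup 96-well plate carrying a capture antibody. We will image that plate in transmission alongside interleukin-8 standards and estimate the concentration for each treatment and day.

The sensor will be prepared according to the ordinary immunoassay protocol. Extra preparation matters when cells must grow on the nanocups themselves, because only material close to the gold registers. In that situation, Caco-2 cells on bare gold tend to signal weakly even with serum, and the starting remedy is a 100 µg/mL polyethyleneimine (PEI) coat with 20,000 cells per well. Experience with that remedy differs between laboratories, so anyone adopting it should check it against bare gold.

Our cells remain in plastic, and only filtered medium reaches the sensor. The antibody holds the analyte near the surface, so cell adhesion to gold plays no part. We will therefore add no PEI and keep the planned seeding density.

We will block the wells, record a buffer baseline, incubate the samples, wash and read again in the same buffer. After subtracting the response to unconditioned medium, we will convert signals to concentrations using standards prepared in that medium. Treatments will be compared within each day, with independent cultures as replicates.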